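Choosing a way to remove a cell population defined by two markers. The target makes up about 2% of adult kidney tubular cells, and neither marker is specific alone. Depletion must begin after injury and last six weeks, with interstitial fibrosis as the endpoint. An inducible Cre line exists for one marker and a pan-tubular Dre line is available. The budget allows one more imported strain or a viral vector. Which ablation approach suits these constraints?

I'd use diphtheria toxin receptor (DTR) ablation, spending the import on a line with a lox-stop-lox DTR knocked into the second marker's locus, if one exists. Your inducible Cre removes the stop in cells expressing the first marker, and the second marker's promoter restricts DTR to double-positive cells. Toxin dosing then sets the timing.

The pan-tubular Dre doesn't supply that second marker. Combined with your Cre and a dual-recombinase DTR allele, it would kill every tubular cell expressing the first marker. The alternatives depend on why that marker is nonspecific:

- If its unwanted expression is all outside the tubules, import the Rosa26 Cre/Dre-dependent DTR line. This is then the simplest choice, and spares other organs. However, Dre leaves all tubular cells behind a single stop, so with a 2% target, even slight leak over six weeks of toxin could add fibrosis and mask a benefit. This is uncertain in kidney, and absent reporter fluorescence won't exclude it. First run uninjured mice carrying only Dre and DTR through the full schedule, with and without toxin, checking tubular death and collagen. Reduce dosing or change systems if the damage approaches your expected effect.
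- If it labels other tubular cells and no suitable knock-in exists, consider an AAV with Cre-dependent DTR under the second marker's promoter. This needs a short, faithful promoter, and tubular transduction is usually patchy, so pilot it with a reporter.
- If neither works, ablate the broader population and narrow your claim, or budget for a custom knock-in.

Cre-dependent DTA or caspase avoids repeated toxin injections, but ties killing to tamoxifen, which can itself reduce renal fibrosis.

Give tamoxifen at about 75 mg/kg for five days and allow two to three weeks before injury. If injury induces the first marker, dose afterwards instead, matching tamoxifen across groups. Pilot DT at around 5 to 10 µg/kg twice weekly, going lower if there is kidney damage beyond the target. Check depletion by co-staining at one, three and six weeks, because unrecombined cells can replenish the population and neutralising antibodies can blunt prolonged dosing. For the knock-in route, also check other organs that express both markers.

Compare injured mice with and without ablation, including Cre-negative littermates given the same tamoxifen and DT, at roughly 10 to 12 per group, using blinded picrosirius red scoring and hydroxyproline. Those littermates should carry DTR, plus Dre if you use it, so they share any damage from leak. Include an uninjured, ablated group too, because killing tubular cells can cause fibrosis by itself.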